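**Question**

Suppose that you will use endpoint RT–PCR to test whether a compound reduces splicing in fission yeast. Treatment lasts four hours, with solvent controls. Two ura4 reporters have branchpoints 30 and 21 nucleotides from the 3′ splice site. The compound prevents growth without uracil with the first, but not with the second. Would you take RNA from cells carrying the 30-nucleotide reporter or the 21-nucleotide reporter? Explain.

**Model answer**

The evidence favouring the first reporter is proliferation, an indirect measure of product. If cells require only a small part of their usual supply, proliferation changes only when that supply is nearly gone. Bloodstream trypanosomes, for example, grow normally after losing most of their mitochondrial ATPase.

Likewise, untreated yeast grow on the little spliced RNA that the 30-nucleotide reporter provides. A gel requires more, so treated and untreated samples would both show mostly unspliced RNA, and an active compound could be judged inactive. Conversely, continued growth with the 21-nucleotide reporter could conceal a substantial fall.

I would begin with the 21-nucleotide reporter, because a weak construct suits growth selection whereas an intermediate one suits gels. Since the best spacing for this compound is unknown, I would pilot 12, 16, 21 and 30 nucleotides with and without treatment. The 12-nucleotide construct checks detection. The construct to adopt has a spliced band well above background in solvent and, if the compound acts on splicing, a clearly reduced one after treatment. The 30-nucleotide reporter stays in use for plates.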